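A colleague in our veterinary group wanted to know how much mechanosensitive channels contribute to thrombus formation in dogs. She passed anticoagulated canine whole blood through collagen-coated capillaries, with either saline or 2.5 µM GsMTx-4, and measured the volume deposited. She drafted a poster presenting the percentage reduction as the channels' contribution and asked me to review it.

P2X1 channels support thrombus growth in whole blood, and this GsMTx-4 dose lowers their calcium responses by about 40% in human platelets. Her percentage may therefore overstate the mechanosensitive contribution. She should repeat the runs, adding one arm with the P2X1 antagonist NF449 at 1 µM (N) and another with NF449 plus GsMTx-4 (NG). For each dog, 100 × (1 − NG/N) gives the percentage sensitive to GsMTx-4 with P2X1 already blocked. Canine potency may differ, so she should first confirm that NF449 abolishes α,β-methylene ATP responses in apyrase-protected dog platelets.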